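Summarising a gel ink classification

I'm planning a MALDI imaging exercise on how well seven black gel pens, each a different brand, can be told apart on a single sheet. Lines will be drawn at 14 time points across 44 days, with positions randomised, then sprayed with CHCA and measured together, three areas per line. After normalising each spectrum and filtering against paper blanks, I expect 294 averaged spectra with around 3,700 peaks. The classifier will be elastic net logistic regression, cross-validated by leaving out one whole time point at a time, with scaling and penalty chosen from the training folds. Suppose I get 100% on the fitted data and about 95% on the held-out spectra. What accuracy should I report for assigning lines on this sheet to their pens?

Gel inks from different brands contain different mixtures of colourants, polymers and surfactants, which give MALDI spectra with many correlated, brand-specific peaks. Elastic net suits such data because it shrinks the coefficients and drops uninformative peaks. Even so, with 3,700 peaks and 294 spectra, a perfect fit is easy to obtain, so the 100% says little about predictive accuracy.

Could the held-out score also come from fitting noise or batch quirks? Noise learned from the training spectra would not predict the labels of unseen lines, where chance is about 14%. Leaving out a whole time point keeps all three areas of each line together, so no line appears on both sides of a split, and the scaling and penalty are chosen without the test spectra. A technical artefact would have to track pen identity to help the classifier, but positions are randomised and all the pens share one sheet, spray and run. Measuring a single batch would matter for a claim about other papers or instrument sessions, whereas your question concerns this sheet, which is exactly what the cross-validation tests.

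Report about 95%, the held-out figure. Each of the 14 folds tests 21 spectra from seven lines, giving roughly 279 correct assignments out of 294 overall. State that this is accuracy per sampled area, drawn from 98 lines, and include the confusion matrix to show which pens get mixed up.

Suitable wording would be: "Elastic net logistic regression assigned held-out spectra to the correct one of seven black gel pens with approximately 95% accuracy, using leave-one-time-point-out cross-validation on 98 lines (three areas each), drawn over 44 days on one sheet and measured in a single run."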